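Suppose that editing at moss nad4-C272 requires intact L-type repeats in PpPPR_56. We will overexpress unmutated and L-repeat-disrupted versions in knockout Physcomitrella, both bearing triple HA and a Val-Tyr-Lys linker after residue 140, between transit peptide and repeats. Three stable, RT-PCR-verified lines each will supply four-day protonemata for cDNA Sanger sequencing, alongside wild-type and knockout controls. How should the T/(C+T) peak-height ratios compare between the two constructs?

Let's follow one PpPPR_56 molecule. It leaves a cytosolic ribosome, threads into a mitochondrion, loses its transit peptide and folds. Its repeats then align along nad4 RNA, positioning the C-terminal DYW domain at C272. On our supposition, the version with disrupted L repeats fails to complete that job.

Could the triple HA and linker stop it first? They sit behind the targeting sequence and ahead of the repeats, leaving the RNA-binding array continuous and the catalytic end free. To erase our comparison, the insertion would have to nearly inactivate even an overexpressed protein, which is unlikely in that position. Both versions carry it, so we would also see that failure as poor rescue by the unmutated construct.

The mutant might instead misfold and be degraded, which RT-PCR would miss. An anti-HA blot would matter if we wanted to explain why editing fails, but degradation would not change the predicted direction.

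Now let's follow the RNA. In stable lines, the protein has been made over many cell divisions, so the four days are simply fresh growth, and we aren't waiting for old unedited transcripts to clear. New nad4 transcripts continually meet the protein, and an edited U stays a U through harvest and extraction. A few minutes of handling will barely change that pool before we read it as T in cDNA.

We should therefore see a much higher T/(C+T) ratio with the unmutated construct. Its three lines should approach wild type, roughly 0.9 to 1, while the L-disrupted lines should resemble the knockout, with a C peak and a ratio near zero.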